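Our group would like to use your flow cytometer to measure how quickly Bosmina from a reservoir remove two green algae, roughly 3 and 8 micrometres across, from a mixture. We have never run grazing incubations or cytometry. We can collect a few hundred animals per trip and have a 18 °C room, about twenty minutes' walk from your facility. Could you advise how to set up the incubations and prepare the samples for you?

I'd incubate Bosmina in small vials of the mixture and compare the loss of each alga with animal-free controls. Those sizes should separate well by scatter and chlorophyll fluorescence, without staining. Before your first experiment, please bring us each culture, the mixture and some filtered reservoir water so we can set the gates.

Carry the animals back in cool reservoir water and hold them overnight at 18 °C with a little of the algae. Transfer them underwater with a wide-bore pipette, because Bosmina easily get trapped in the surface film, and rinse them twice to remove wild algae.

Make one batch of suspension in 0.2 micrometre filtered reservoir water, starting with about 10,000 small and 1,000 large cells per mL. Fill five 20 mL vials with twenty similar-sized animals each, and four controls with an equal addition of final rinse water. Sample at the start, cap without bubbles and incubate in darkness for four hours, inverting gently every half hour. Aim for a 20 to 40% decline. A pilot of two, four and eight hours will find this, and if the loss is too small, add animals.

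At the end, mix and pass 2 mL through 50 micrometre mesh into labelled tubes, which stops grazing and protects the instrument. Count and measure the animals, noting any dead or floating. Bring the tubes dark and chilled, but not frozen, for a slot booked within two hours or so. The walk is no problem. We'll want at least 1,000 cells of each alga counted in a known volume, using counting beads if needed. If same-day counting is impossible, fix with 0.25% glutaraldehyde in a fume hood and refrigerate, after checking fixed against live counts.

For each alga, clearance in mL per animal per hour is ln(final control concentration / final grazed concentration), multiplied by the volume and divided by both the number of animals and the hours.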